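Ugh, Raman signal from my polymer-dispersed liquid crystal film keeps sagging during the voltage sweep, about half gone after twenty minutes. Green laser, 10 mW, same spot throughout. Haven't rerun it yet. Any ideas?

My best bet is the laser, since 10 mW of focused green on one spot can warm the liquid crystal towards its clearing point or damage the polymer. Next is real reorientation, as the field turns the molecules along the beam and weakens their bands, which could easily halve the signal. Switching also changes the refractive index, which can alter the focus and collected signal. The last candidate is focus drift.

Before rerunning, switch the voltage off and remeasure the same spot. If the signal comes straight back, it was probably reorientation, that optical change or both. If it needs refocusing, it was drift, so let the stage settle for half an hour and refocus between steps. Recovery after a few minutes with the shutter closed suggests heating, while a visible mark or a loss that only a fresh spot cures means damage. Also check your existing spectra, because if only the broad background fell, that is just fluorescence bleaching.

For the rerun, drop to about 1 mW, expose for longer and close the shutter between points. Hold a fresh spot at zero volts for twenty minutes to check stability, then sweep up and down with a zero reading between steps. Use AC at around 1 kHz, since DC lets ions build up and screen the field. To isolate reorientation, divide by a polarisation-insensitive liquid crystal band (625 cm⁻¹ in 5CB). Yours may differ, so check it has no polymer overlap and stays constant as you rotate the polarisation on an aligned, untwisted cell.

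If it still fades, spread the light with a lower magnification objective or move to 785 nm.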